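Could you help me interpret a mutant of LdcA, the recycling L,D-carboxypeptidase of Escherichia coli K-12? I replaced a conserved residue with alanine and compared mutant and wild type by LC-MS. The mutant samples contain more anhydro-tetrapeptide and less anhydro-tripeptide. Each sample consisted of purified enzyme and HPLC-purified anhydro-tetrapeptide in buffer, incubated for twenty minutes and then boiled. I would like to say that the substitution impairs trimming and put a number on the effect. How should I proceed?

Your reading is the right one. This shift is ambiguous in cell extracts, where fragments come from wall turnover and a change in periplasmic transpeptidation can alter the supply of tripeptide. Your tubes all received the same purified substrate and contain no wall, so you can treat the two peaks as substrate and product. An ordinary rate comparison will answer your question.

1. Measure both protein concentrations and check purity on a gel. Use preparations that were purified and stored in the same way.

2. Include a time-zero sample and a reaction without enzyme. These reveal any tripeptide in the substrate stock and any breakdown during incubation or boiling.

3. Prepare standard curves for both compounds in reaction buffer, since they may ionize differently. Add the same amount of internal standard to every sample.

4. Run time courses at identical substrate concentration, pH and temperature, stopping each aliquot promptly. Keep the fitted points below roughly 10% conversion. Your twenty-minute endpoint could understate the defect if the wild type has nearly exhausted its substrate.

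5. Calculate the fraction converted as tripeptide ÷ (tripeptide + tetrapeptide), using calibrated concentrations. Check that the sum remains constant.

6. Fit product concentration against time, subtract the blank slope, and divide by enzyme concentration. Relative activity is the mutant's value divided by the wild type's. If the mutant is very slow, use more protein and confirm that the rate scales with the amount added.

7. Repeat with independent protein preparations and report the ratio with its uncertainty. If you want kcat and Km, vary the substrate concentration and fit the Michaelis-Menten equation.

8. Compare folding by circular dichroism or thermal shift before attributing a specifically catalytic role to the residue.

You can then state directly how much the substitution reduces L,D-carboxypeptidase activity under your assay conditions.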